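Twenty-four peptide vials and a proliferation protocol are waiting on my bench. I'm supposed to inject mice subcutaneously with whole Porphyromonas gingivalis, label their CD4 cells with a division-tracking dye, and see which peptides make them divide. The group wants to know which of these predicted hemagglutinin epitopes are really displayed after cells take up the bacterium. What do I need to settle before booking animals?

I should prime with the peptides in adjuvant, then measure division against peptides and killed bacteria in neighboring wells. Whole P. gingivalis given under the skin can leave a naturally presented epitope undetected at peptide recall. Only one epitope, observed without a check on priming, stands behind that, but a wrongly rejected vial would never get another look.

Dye dilution depends on the starting number of specific cells, just as spot counting does. Bacterial injection might yield too few through poor priming or through having too many targets. Peptide immunization builds up the cells I want in either case.

Division with peptide won't be enough, since peptide can bind class II directly. Division with bacteria tells me about processing, provided it exceeds what cells from adjuvant-only mice do. I also need medium and ConA wells.

I'll book three groups for eight peptides each (100 µg apiece, 25 µg LPS, incomplete Freund's) and one adjuvant-only group, for harvest on day 12. Positive subpools from bacteria-responsive groups will go into new mice, and I'll advance single peptides that pass both recalls.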